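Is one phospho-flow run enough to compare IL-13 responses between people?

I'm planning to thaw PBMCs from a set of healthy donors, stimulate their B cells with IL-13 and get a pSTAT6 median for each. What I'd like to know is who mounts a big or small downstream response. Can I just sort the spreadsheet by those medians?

Only after you've compared them with a downstream measurement. Once in a while, a donor with high pSTAT6 shows no CD23 induction the next day, and your sort would call that person a strong responder. The donor data are slim. In engineered cells, a naturally truncated IL-13Rα1 does weaken the late response despite similar early signaling, which makes it a plausible but unproven cause in people.

For each donor, set up negatively selected B cells with 20 ng/mL IL-13 and without. Remove some at 30 minutes for pSTAT6. One day in, stain both cultures for viability, CD19 and CD23. Gate on live B cells and take the treated CD23-positive percentage minus the untreated one. Don't substitute a day-zero baseline, as CD23 falls on its own. Don't swap in germline IgE transcription either, because IL-13 alone won't induce it under these conditions.

Now plot the CD23 difference against your medians and redo anyone who doesn't fit. If the two agree, sort as you planned. If viable cells give the same disagreement again, sort by CD23 induction, since downstream is what you care about.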